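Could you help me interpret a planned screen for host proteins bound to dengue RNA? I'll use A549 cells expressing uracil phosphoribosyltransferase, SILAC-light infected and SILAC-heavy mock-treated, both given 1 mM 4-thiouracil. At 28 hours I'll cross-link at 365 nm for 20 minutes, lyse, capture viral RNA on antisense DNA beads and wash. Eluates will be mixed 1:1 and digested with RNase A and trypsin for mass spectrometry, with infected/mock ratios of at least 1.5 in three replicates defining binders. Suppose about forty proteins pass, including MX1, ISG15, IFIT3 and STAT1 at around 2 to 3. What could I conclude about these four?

The infected/mock ratio measures binding only if background capture is equal in both samples. Beads retain some protein nonspecifically, directly or through cross-linked host RNA, roughly in proportion to its abundance in the lysate. MX1, ISG15, IFIT3 and STAT1 are all interferon-induced, so their background is unlikely to cancel.

A two- to threefold rise in abundance would explain the entire result. By 28 hours in A549 cells, rough expectations are severalfold induction for STAT1 and possibly tenfold or more for the others. Dengue antagonizes interferon signalling, but bystander cells still respond, and ISG15 and IFIT3 can be induced directly through IRF3. Washing lowers background in both channels without correcting its ratio, and the bias would recur in every replicate.

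These four therefore cannot be called viral RNA binders. They most likely reflect increased background from induced proteins, although real association remains possible, particularly for IFIT3 through IFIT1. Their SILAC ratios should be measured in the input lysates, since eluate ratios no higher than input would give no evidence of enrichment. The decisive comparison uses infected cells in both channels, with viral probes against scrambled probes, and cross-linking against none. Only probe-specific, UV-dependent recovery would support binding.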